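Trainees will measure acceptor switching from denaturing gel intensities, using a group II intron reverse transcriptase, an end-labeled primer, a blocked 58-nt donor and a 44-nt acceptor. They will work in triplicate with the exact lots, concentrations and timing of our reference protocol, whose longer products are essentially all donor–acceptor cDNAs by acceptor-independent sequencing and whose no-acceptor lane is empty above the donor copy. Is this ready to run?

Assigning a product from its mobility is risky wherever other products can keep pace with it. With this enzyme, jumps into a second blocked donor and direct starts by free primer can put acceptor-free cDNA at the expected length. An uncharacterised reaction therefore needs sequencing to find the share that is really acceptor switching.

Such inflation requires appreciable side products, however, and the reference protocol excludes them by both sequence and control lane. Since the trainees will reproduce those very conditions, intensities are sufficient.

I recommend proceeding as written. Have them divide the longer-product signal by the sum of longer and completed, unswitched signals. They should count short non-templated additions as unswitched, omit primer and incomplete copies, and make no correction for length.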